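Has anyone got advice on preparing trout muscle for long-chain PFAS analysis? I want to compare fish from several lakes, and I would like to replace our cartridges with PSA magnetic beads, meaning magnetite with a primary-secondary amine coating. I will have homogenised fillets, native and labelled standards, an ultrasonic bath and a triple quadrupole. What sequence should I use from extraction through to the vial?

Start with plain acetone as your eluent, and don't copy the cartridge habit of binning an organic wash. With beads loaded from defatted milk extract at pH 6, a short sonication in acetone frees enough long-chain PFAS to quantify, without ammonia. Methanol and acetonitrile free them too. That knowledge comes from milk, so try the milk recipe on spiked trout and a blank first, avoiding fluoropolymer labware.

For this run, spike with native PFAS only. Shake 2 g of homogenate with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. Spin it down, chill the supernatant for an hour at −20 °C, and filter off the fat. Dilute 1 mL twentyfold in water and bring it to pH 6.

Vortex with 20 mg of beads for 10 minutes. Resist adding extra, since in milk 30–50 mg lowers recovery for about half the compounds, and going beyond 15 minutes also hurts. Pull the beads aside and keep the supernatant. Sonicate them for 30 seconds in 2 mL of acetone and draw it off. If you include another rinse or a final ammoniated methanol step, give each its own tube.

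Now add labelled standards to every tube. Adding them earlier would correct away the very losses you are looking for, and it isn't established that acetone strips the beads completely. Pass the acetone through 0.22 µm nylon, dry it down and take it up in 200 µL of methanol. Measure all the fractions, subtract the blank, and compare each with your spike multiplied by the proportion of extract you loaded.

If a lot never bound or can't be found, sort that out first. Then run your lake fish with labels added before extraction and with blanks and spikes in each batch. Analyse the acetone alone unless another wash or eluate held much, in which case analyse that too.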